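An immunologist would naturally assume that T cells able to kill a tumour will multiply on meeting it. Yet I read that some kill without measurably dividing, possibly because the tumour gives too little of the extra stimulation that division needs. A proliferation screen discards their useful receptors. More generally, a test loses good candidates when it asks for more than the ability being sought.

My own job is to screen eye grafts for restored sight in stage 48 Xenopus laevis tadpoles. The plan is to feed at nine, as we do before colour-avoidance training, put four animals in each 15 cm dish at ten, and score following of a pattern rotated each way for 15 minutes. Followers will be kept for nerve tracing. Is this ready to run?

My screen also asks for something extra. Sight corresponds to killing, and swimming to division: a working graft can only register in an animal that moves. The practical lore is that satiated tadpoles often stay put, though nobody seems to have measured by how much. I would probably throw out successful grafts.

So it isn't ready, because the feeding rule for training doesn't transfer. I'll end the last meal 24 hours beforehand, move grafted animals and controls into clean medium, and cancel the nine o'clock feed. After a pilot to confirm that most swim and stay healthy, I'll test without food and feed straight afterwards.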